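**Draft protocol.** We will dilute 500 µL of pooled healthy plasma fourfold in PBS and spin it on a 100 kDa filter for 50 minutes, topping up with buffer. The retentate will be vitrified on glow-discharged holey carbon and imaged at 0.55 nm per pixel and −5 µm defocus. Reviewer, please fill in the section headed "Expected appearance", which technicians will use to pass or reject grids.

**Comments.** It is tempting to write that section from the sample's composition, listing the commonest particle first. Yet this method views a mixture in projection, where unwanted solutes overlie the objects of interest and camouflage the smaller ones. Abundance is then a poor guide to appearance.

Your filter retains large plasma proteins and part of the albumin, even with the top-ups. That is enough to obscure LDL, although it greatly outnumbers VLDL. Technicians told to expect fields of LDL would discard perfectly good grids. I suggest this wording:

1. Pass grids with thin vitreous ice and discernible VLDL, seen as filled spheres of about 30–80 nm with no bilayer.
2. Treat a granular background as normal.
3. Record 18–25 nm candidates as putative LDL, and never require them for a pass.
4. Expect only occasional vesicles, around 50 nm, and do not reject a grid for lacking them.
5. For clearer VLDL and vesicles, use a 35 nm size exclusion column. This also depletes LDL, so pilot a separate density isolation if LDL is needed.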